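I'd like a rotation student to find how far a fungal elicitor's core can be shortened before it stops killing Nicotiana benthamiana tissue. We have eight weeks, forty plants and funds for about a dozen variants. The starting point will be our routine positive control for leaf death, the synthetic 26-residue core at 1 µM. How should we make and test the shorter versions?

You will be drawing conclusions from fragments that stop working, and a fragment can fail because of its format as well as its sequence. In one elicitor family, free peptides can trigger reactive oxygen species without killing, although the segments kill as carrier fusions. Mapping death with such peptides can exaggerate the length required.

That trap depends on a core that kills poorly or not at all when free. Yours is already a synthetic peptide dependable enough to serve as your death control, so peptides are suitable for this job.

Order stepwise truncations from each end. Infiltrate them at 1 µM, with the 26-mer and solvent on every leaf, and score days two to five in three independent experiments. Report the shortest consistent killer as the minimum for death by free peptide at 1 µM.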